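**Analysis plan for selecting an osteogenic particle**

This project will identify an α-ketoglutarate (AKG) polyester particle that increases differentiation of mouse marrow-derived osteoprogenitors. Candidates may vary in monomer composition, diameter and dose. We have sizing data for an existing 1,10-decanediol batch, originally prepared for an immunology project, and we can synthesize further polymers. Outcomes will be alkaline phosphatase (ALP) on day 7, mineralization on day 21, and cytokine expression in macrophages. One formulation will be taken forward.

Diol identity will be the primary factor, and results will never be pooled across diols. Internalized particles release diol and AKG equally, so ranking by slow release could select a harmful material. We expect decanediol particles to lower ALP and amplify inflammation, and 1,8-octanediol particles to raise ALP with little cytokine change. Our lead candidate will therefore be octanediol polymerized 1:1 with AKG for 36 hours at 120 °C under vacuum. Prior evidence is sparse, so tests will be two-sided.

A candidate will pass only if both ALP and mineralization are higher than in untreated, diol-only and size-matched PLGA wells. It must also leave macrophage cytokines essentially no higher, with or without lipopolysaccharide.

Diol-only concentrations, in mM, will equal the particle dose in µg/mL divided by 256 for octanediol or 284 for decanediol. Tolerance of free diol will not excuse a failing particle, since uptake may raise intracellular exposure.

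Secondary analyses will examine smaller size and polyethylene glycol incorporation, both of which should improve activity. Each size will have its own dose curve and measured AKG release.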